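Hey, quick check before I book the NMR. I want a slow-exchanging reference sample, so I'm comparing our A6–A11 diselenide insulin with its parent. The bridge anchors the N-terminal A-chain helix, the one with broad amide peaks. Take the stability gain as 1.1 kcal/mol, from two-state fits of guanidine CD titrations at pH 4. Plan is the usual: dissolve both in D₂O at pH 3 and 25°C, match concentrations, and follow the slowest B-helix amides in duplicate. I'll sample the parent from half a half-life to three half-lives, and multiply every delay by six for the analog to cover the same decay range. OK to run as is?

Where does six come from? At 25°C, RT is about 0.59 kcal/mol, so 1.1 kcal/mol gives a factor of about 6.4. The arithmetic holds. But it applies only if the openings that expose these amides pay the whole extra cost.

Is the exchange regime a problem? Probably not. Chemical exchange is very slow at pH 3, so rates should reflect opening equilibria. The move from pH 4 and into D₂O affects both proteins and should partly cancel.

What else could produce that CD gain? The bridge anchors a helix with broad amide peaks, which suggests that it moves between conformations. Larger selenium atoms could pack this loose segment better. CD sums helix loss across the molecule, and a two-state fit reports any such change as global stability. A mostly local improvement could therefore appear as 1.1 kcal/mol.

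Would the B helix feel it? In a fully cooperative protein, the slowest amides would. But insulin's B helix belongs to a sturdier core around the B19 to A20 bridge. If its amides exchange through openings that leave the A6 to A11 region unchanged, the substitution costs those openings nothing. The analog could be more stable and still exchange there at nearly the parent's rate. Matching concentrations helps with self-association but doesn't address this.

What would that do to your schedule? With unchanged rates, you would sample from three to eighteen half-lives. The first spectrum would hold about an eighth of the signal, and most later ones would be empty.

I wouldn't run it as is. I think a slowdown well short of sixfold is a substantial risk, though I can't be sure of it. Give the analog the parent's early time points, then extend toward the longer delays only if its peaks persist. Call it a slow reference once you have measured that rate.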